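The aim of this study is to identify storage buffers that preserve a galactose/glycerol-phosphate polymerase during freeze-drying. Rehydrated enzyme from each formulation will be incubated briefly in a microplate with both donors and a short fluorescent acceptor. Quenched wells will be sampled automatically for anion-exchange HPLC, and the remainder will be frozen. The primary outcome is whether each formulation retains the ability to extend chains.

Extension will be scored on 25% polyacrylamide gels, after confirming that short standards resolve from acceptor. Retention is unsuitable because galactose decreases it while glycerol-phosphate increases it, allowing products with five or more added repeats to nearly co-elute with starting material. Samples will receive an equal volume of 2 M sucrose, and gels will be imaged for fluorescence, then stained with Alcian blue and silver. Positive wells must show an acceptor-dependent ladder or smear distinguishable from acceptor and single-transfer controls. Chromatograms will support conclusions only about single transfers or longer polymers.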